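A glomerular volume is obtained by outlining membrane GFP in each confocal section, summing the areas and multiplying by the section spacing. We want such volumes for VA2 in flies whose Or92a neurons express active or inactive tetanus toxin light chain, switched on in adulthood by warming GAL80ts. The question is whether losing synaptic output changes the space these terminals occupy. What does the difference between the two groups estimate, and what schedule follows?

The outline reflects both remodeling and axon health. As a bookkeeping model, write

V(inactive) = B and V(active) = B + S − D,

where B is baseline volume on that schedule, S is the change from silencing, and D is volume lost to toxin injury. Subtracting raw volumes gives S − D. The control cancels only B, and adding flies cannot remove D.

We must therefore shrink D by design. Once release is blocked, extra toxin adds no silencing but can add injury. Warmth raises expression, time extends exposure, and youth increases susceptibility. Ten days at 30°C from eclosion is unfavorable on all three counts.

Reversing each gives the procedure. Rear both groups at 17°C, age the adults there about eight days, induce at 27.5°C for about four, and dissect.

The numbers are empirical, come from one receptor class, and do not ensure that D is zero. Assess D by blind scoring of beading, fragmentation and loss, and confirm the block through projection neuron odor responses. Among piloted schedules that block output, choose the mildest.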